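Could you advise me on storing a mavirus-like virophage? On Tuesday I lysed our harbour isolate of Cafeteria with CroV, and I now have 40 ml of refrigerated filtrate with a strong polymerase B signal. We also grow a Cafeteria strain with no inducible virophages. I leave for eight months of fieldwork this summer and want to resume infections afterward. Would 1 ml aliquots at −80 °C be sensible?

Get the virophage integrated into your second strain, and freeze those cells. Free particles reportedly lose infectivity on freezing, although supporting measurements are lacking.

This week, filter twice at 0.22 µm and inoculate at several doses without CroV. After seven days, dilution-clone a culture whose washed cells average 0.1–0.3 virophage copies per genome. Cryopreserve positive clones and unmodified host.

To recover particles, infect thawed carriers with CroV, then amplify once in unmodified host at multiplicities of at most 0.01 for virophage and 0.1 for CroV. Rehearse this before leaving, and have someone renew your refrigerated CroV.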